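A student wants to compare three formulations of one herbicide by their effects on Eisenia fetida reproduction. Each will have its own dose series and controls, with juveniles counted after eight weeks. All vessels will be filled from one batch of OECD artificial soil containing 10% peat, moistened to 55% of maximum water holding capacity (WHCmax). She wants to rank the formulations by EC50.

When can a fixed percentage of WHCmax mislead?

It misleads when different soils are compared, because the same percentage gives different suctions. Natural soils can need roughly 65–80% to reach pF 1.6 (−40 hPa), the setting to use for such comparisons.

Does that affect her ranking?

It does not. Every formulation goes into the same artificial soil with 10% peat, which is already near pF 1.6 at 55%.

How should she proceed?

She should keep 55%, count the dosing solution toward that water, and compare the EC50s as planned.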